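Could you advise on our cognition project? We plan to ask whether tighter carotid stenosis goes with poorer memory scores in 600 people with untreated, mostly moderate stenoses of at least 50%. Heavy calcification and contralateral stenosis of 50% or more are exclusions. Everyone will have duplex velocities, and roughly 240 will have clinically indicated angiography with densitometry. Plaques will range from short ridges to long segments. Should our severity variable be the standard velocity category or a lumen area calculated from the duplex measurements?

Use the validated category, and record total plaque length for everyone. Longer stenoses can give slightly higher velocities despite their resistance, so an apparent link between tightness and memory could partly reflect plaque extent. It isn't established that length itself raises velocity, and results differ between labs. I would proceed as follows.

1. In the angiography subset, measure total length in diastole in the longest view, and take minimal area from densitometry. Confirm that duplex lengths agree.

2. Regress log peak-systolic velocity on log area and log length, reserving some patients for testing.

3. If the length coefficient is clearly positive, try fitting velocity = a × length/area + b and solving for area. This is unproven as a grading method, unstable near b, and unusable at or below b.

4. Repeat the memory analysis with length as a covariate, and separately with directly measured areas, which need no correction.

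Add calculated area as a secondary variable only if these checks pass and it grades the reserved patients better than velocity alone. Otherwise, keep the categories and report length alongside them.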